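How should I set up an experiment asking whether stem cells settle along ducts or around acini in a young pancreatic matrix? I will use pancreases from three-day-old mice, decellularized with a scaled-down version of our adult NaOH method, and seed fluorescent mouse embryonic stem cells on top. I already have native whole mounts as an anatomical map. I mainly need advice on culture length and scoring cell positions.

You can only score those positions if the ducts and acini survive processing. Newborn matrix tends to collapse into a dense mass with broken basement membranes, even in weak NaOH. Crosslink it while the original cells still support it. Use the carbodiimide EDC, which is thought to remain outside intact cells, whereas aldehydes would fix their contents too.

Keep samples agitated, and rinse thoroughly in ultrapure water after steps 1 to 4.

1. Straight after dissection, incubate for 5 minutes at room temperature in 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7. Make it just before use, without Tris or EDTA. This must come before any solvent, detergent or hypotonic lysis.
2. Give 2 hours in acetone, replacing it after the first hour.
3. Use 10 mM NaOH only until the tissue is fully transparent, around 20 minutes.
4. Digest for 2 hours at 37°C with about 500 U of DNase I.
5. Wash in PBS with penicillin and streptomycin for three days, followed by 4 hours in medium.

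The structural evidence is qualitative, so compare preparations with and without EDC against native tissue, using sections and whole mounts. Require open ductal and acinar spaces and continuous laminin and collagen IV. Nuclei, cytoplasm and E-cadherin should be absent. Excess crosslinking could leave donor surface proteins behind and confuse an attachment experiment.

Then seed and image within six days, a period over which these cells can stay viable. Score surface, interlobular, ductal and acinar locations separately. Expect most cells to remain outside, with entry limited to large interlobular spaces. An empty acinus may therefore be inaccessible, and you cannot read it as a preference. Agitation, flow or duct injection might improve access, but pilot that first. Also bear in mind that most sulfated glycosaminoglycans are lost, which could affect attachment.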